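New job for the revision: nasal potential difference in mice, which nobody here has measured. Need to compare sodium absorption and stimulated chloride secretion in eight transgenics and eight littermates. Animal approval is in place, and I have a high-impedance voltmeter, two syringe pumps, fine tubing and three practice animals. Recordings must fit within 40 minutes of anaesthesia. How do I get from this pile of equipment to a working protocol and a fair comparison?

Build and test the circuit first. You also need matched Ag/AgCl or calomel electrodes, 3% agar bridges in 1 M KCl, and a warming pad. Connect one electrode to the perfusate and the other to a saline-filled subcutaneous needle. With both in Ringer, aim for a stable offset below 1 mV.

Prepare Ringer, Ringer with 100 µM amiloride, low-chloride gluconate Ringer with amiloride, and that solution plus 10 µM forskolin. Join the pumps near the catheter, reload whichever is idle, and measure the dead time and low-chloride junction potential.

Under your approved anaesthetic, insert tubing pulled to about 0.3 mm roughly 3 mm into one nostril. Perfuse at 2 to 5 µL/min, with the mouse head-down and a wick drawing off fluid, because aspiration is the main danger. Allow six or seven minutes per solution. Expect a lumen-negative baseline that shrinks with amiloride and grows in low chloride. Jumpy traces usually mean bubbles or catheter movement.

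Use the first practice mouse to settle placement and the others for complete runs, then fix depth, timing and exclusion criteria. Test sex-matched littermates on the same days, blinded and in random order. Compare the amiloride response for sodium absorption and the combined low-chloride and forskolin response for secretion, since forskolin alone often adds little. Average each phase's final 30 seconds, counting each mouse once.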